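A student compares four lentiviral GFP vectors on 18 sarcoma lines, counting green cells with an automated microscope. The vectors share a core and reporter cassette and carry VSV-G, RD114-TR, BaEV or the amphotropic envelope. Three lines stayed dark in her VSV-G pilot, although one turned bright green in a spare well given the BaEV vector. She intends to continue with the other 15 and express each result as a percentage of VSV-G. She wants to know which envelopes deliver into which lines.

**Question 1. What does the spare well suggest?**

If the result repeats, that line supports everything the shared core must do to produce GFP. Provided the VSV-G stock works elsewhere, its failure points to a block in VSV-G-mediated entry. Any envelope, including one under test, can show that a line is able to report entry. Continuing with only 15 lines would throw away a real positive.

**Question 2. Why would percentages of VSV-G mislead her?**

The VSV-G signal depends on its own entry efficiency as well as on support for the core. Where that entry is ten times poorer, every other envelope looks ten times better without delivering anything more.

**Question 3. What should she do instead?**

1. She should test all four validated stocks on all 18 lines at equal cell numbers, ideally adding a broadly active control that uses another receptor.
2. She should set each line's threshold from replicate wells given dose-matched envelope-free particles.
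3. She should image negatives again later and repeat saturated wells at tenfold dilutions until they are unsaturated.
4. She should keep every line in which any envelope reproducibly exceeds background, confirming lone positives by antibody blocking or receptor knockdown. Entirely negative lines remain unresolved until an independent entry assay locates the block.
5. She should convert each positive fraction p to m = −ln(1 − p), then calculate T = (m − m_background)/v, where v is stock volume.
6. She should report log10(T_line/T_reference) for each envelope, including VSV-G, using the same stock on one fixed susceptible line. Undetected entry gets an upper bound.

This score is a suggested convention. The reasoning comes from limited evidence with replicating VSV, so repeating the BaEV well with a specificity control is a useful check in her own system.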